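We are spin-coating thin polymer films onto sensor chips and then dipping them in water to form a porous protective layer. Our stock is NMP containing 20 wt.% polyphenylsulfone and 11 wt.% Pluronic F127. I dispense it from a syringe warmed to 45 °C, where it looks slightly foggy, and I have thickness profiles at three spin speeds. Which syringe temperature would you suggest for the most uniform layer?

Use room temperature, after a cold treatment. The fog indicates phase separation, which in this formulation extends from 20 °C to the solvent's boiling point, so adjusting the warmer cannot remove it. Complete any heated degassing, seal the stock and cool it to about −16 °C, with overnight as a first guess. Let it return unheated to 20–25 °C before opening. When it is transparent, spin promptly onto unheated chips. The clarity is temporary, but demixing restarts slowly. Watch some leftover stock for fog to find out how long you have.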